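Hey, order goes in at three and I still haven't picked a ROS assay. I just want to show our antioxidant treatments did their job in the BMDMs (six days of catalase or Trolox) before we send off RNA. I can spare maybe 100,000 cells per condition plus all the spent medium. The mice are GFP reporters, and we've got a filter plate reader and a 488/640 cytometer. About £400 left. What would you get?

I'd get CellROX Deep Red and a pack of peroxide test strips covering roughly 0.5 to 25 mg/L. The dye uses your 640 laser, avoids GFP and needs few cells. The strips cover catalase, which works outside the cell and may not lower CellROX at all. Together they should be around your budget, but check your prices, and borrow or add tert-butyl hydroperoxide (TBHP) as a challenge.

Split each condition into three lots of about 30,000 cells: unstained, dye alone, and dye plus challenge. Keeping the treatments present, give 200 µM TBHP for an hour at 37 °C, adding the standalone dye at 5 µM for the last 30 minutes (the flow kit uses about 0.5 to 1 µM). Wash, run promptly and compare background-subtracted medians of live singlets, using 7-AAD if you have it. Resting signal may be low, so a blunted response to TBHP is your best chance of seeing Trolox work. Try the dose on spare untreated cells first if you can.

For catalase, spike freshly collected spent medium with 500 µM hydrogen peroxide, about 17 mg/L, and dip strips immediately and at 2, 5 and 10 minutes. Treated medium should clear it much faster. Include untreated spent medium and a buffer control, since serum and pyruvate also consume peroxide. Judge the enzyme by this test even if the cells are brighter with CellROX. Days of catalase can raise that signal in human monocyte-derived dendritic cells, probably through increased oxidant production, though BMDMs may differ.

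Amplex Red is the better buy if catalase is the main arm and you need publishable numbers, provided your reader has filters near 530 to 560 nm excitation and 590 nm emission. Use it to measure clearance of a 10 µM spike, as little native peroxide survives in spent medium. Trolox interferes with peroxidase detection, so don't rely on Amplex or strips for that arm. Skip DCFDA and CellROX Green, which overlap with GFP.

Lyse and freeze the RNA samples first, from unchallenged wells. When you write up, these assays can show active catalase and protection from oxidant challenge, even if resting ROS hasn't measurably fallen.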